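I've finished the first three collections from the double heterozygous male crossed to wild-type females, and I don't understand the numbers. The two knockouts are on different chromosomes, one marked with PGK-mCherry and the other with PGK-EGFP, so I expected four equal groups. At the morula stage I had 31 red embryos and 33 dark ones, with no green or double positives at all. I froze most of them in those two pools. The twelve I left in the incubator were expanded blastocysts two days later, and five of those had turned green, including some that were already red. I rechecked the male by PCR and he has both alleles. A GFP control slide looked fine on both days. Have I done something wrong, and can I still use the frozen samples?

I doubt you did anything wrong at the bench. Most likely the EGFP allele becomes detectable later than the mCherry allele, so the morulae were sorted before green could be scored. Paternal reporters have to be made from scratch by the embryo, and although PGK is called constitutive, a knocked-in copy can stay dim until its host gene is strongly transcribed. Two PGK reporters can therefore appear a day or more apart, with four equal groups only once both are on. Your numbers fit: 31 of 64 were red, and 5 of 12 eventually turned green, both close to half. The control slide only shows that the microscope detects bright GFP.

Unfortunately, each frozen pool therefore contains two genotypes. About half the red embryos should be double heterozygotes, and about half the dark ones should carry the EGFP knockout. What you can do depends on how you froze them:

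1. If they were cryopreserved alive, thaw them, culture to expanded blastocysts and sort again.
2. If they were snap frozen or lysed together, you can't realistically separate them. They can still serve for assay development or a preliminary comparison of mCherry carriers and noncarriers, but not for the four-way comparison. Relabel them now so that nobody takes the dark pool for wild type.

Before the next collection, look up when the embryo starts transcribing each host gene strongly, ignoring maternal RNA and trace expression. I'd expect the EGFP-marked gene to rise around the blastocyst stage. That is only a starting prediction, since fluorophore brightness and cassette design may also matter. To check it, culture the embryos in individually numbered drops and score both colours about every 12 hours, using fixed settings and embryos from a wild-type cross to define background. Then genotype about 20 individually by PCR for both alleles, including dark ones. That will confirm that green means carrier and tell you the earliest reliable time to sort, which may be later than the first faint green. If any of the twelve are still available, start with those.

If blastocysts suit your experiment, simply sort at that validated time. If you need morulae, freeze them singly and genotype each from part of its lysate, or from reporter reads if you are doing RNA sequencing and coverage allows, before pooling the material or data. Expect only a quarter in each class when planning numbers.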